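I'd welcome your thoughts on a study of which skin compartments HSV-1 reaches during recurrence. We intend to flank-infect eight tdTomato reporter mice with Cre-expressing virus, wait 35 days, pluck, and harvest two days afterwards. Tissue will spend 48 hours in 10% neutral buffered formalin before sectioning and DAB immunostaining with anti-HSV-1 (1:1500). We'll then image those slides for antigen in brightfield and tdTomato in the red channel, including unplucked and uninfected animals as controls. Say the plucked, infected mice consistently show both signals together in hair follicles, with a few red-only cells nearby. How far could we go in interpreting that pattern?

The two signals report different things. Antigen marks viral protein present at harvest, whereas tdTomato marks cells that have received Cre at any time, together with their descendants. Their overlap is informative provided that one signal does not generate the other.

Antigen-positive follicles carry a DAB deposit that negative controls lack, so any red emission from DAB would not cancel in the comparison. To explain the pattern, however, it would have to be bright enough to pass for a strongly expressed fluorescent protein. Polymerised DAB is chiefly a broad absorber that dims fluorescence beneath it. Its likely effect is therefore to hide some overlap, and the red-only cells show that red signal occurs without visible deposit.

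Plucking introduces another difference, since damaged follicles and inflammatory cells can add autofluorescence and peroxidase background. This should largely cancel against uninfected skin that has also been plucked and processed identically. Background could become dominant if paraffin processing or heat retrieval destroyed most of the tdTomato, although formalin alone usually leaves useful fluorescence. Cellular red signal that is absent from those controls, and distinct from hair shafts, would argue against that explanation.

The red-only cells have a more open history. They could descend from survivors of the primary infection, or be newly infected cells with little antigen. Old labelling cannot readily explain the antigen, though, because acute skin infection normally clears within about two weeks.

With clean controls, the pattern would support the conclusion that recurrent HSV-1 reaches hair follicles and expresses protein there. Its absence or rarity in unplucked, infected mice would implicate plucking as the trigger. It would not date the red-only cells, demonstrate infectious virus, or show that follicles are the first or only compartment reached, since a single harvest captures just one stage.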